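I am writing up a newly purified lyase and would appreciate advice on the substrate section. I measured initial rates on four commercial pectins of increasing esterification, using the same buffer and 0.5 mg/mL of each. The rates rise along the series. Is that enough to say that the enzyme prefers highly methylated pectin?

Measure each pectin's chain length by size-exclusion chromatography first. Shorter products often react faster, and size can outweigh methylation as a predictor, although this varies by enzyme and needs checking for yours.

Then choose three similarly long pectins with measured methylation near 0, 55 and 80%. Assay them across 0.01–2 mg/mL and fit v = Vmax·S/(Km + S). Because methylation often affects Km much more than Vmax, your ordering could flatten or flip at another concentration. Make the claim only if these matched substrates support it, and state the concentrations where it holds.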